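A thing can be in place and still fail at everything that comes afterward, so counting what's in place makes us too optimistic.

Think of an aging mutant fly that can barely fly. Stain the nerve membranes on its flight muscles, and you may see branches as long as ever. Yet their synapses are deteriorating. The stain shows membrane regardless, and you must look for synaptic proteins to discover the loss.

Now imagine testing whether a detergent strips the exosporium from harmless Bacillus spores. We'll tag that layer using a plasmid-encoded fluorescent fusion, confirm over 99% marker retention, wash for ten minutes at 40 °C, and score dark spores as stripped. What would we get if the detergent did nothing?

You want to say zero, but once more we've verified presence and assumed the rest. The marker is our nerve branch, and the assembled fluorescent protein is our synapse. Spores that never glowed would be scored as stripped, making a useless detergent look effective.

Expect a dark subset, perhaps a large one. Plasmid fusions leave one even with excellent retention, and we don't know why. Use a single chromosomal copy at the amylase gene, accepting a fainter signal for labeling above 90%. Then select a few hundred spores in brightfield from both treated and untreated samples, and compare their fluorescent fractions.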